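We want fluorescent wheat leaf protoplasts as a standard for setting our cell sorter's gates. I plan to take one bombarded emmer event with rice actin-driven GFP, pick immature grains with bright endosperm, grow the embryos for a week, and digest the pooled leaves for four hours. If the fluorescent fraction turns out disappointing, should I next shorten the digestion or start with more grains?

Look first at the step where the material changes identity: you inspect endosperm, then digest leaves. Two tissues can hold the same DNA without both expressing it, so screening one may let through individuals that are blank in the other. Pooling then hides which ones they were.

That happens in bombarded emmer, even with a constitutive promoter. About one bright endosperm in ten goes with a dark young seedling, averaged over events, and in a few events all of them do. Insert silencing and dosage differences are candidate explanations, though neither is established. Each dark seedling would add healthy, nonfluorescent cells to your tube, and you could spend weeks adjusting a digestion that was working. More grains from the same event would give the same proportion.

Your next step should be to compare the two tissues in intact material, for this event and several independent ones. Don't exempt any for having a tidy 3:1 endosperm ratio. Take embryos at 20–25 days after anthesis, including some from dark grains, note each one's endosperm score, and examine the shoots after a few days. For each event, calculate the share of bright endosperms that gave bright shoots. PCR on the dark seedlings will separate silent carriers from those without the gene.

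Change events if that share is poor, and in any case check each leaf for fluorescence just before pooling. Adjust the digestion only if leaves that visibly glow still give dark protoplasts.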